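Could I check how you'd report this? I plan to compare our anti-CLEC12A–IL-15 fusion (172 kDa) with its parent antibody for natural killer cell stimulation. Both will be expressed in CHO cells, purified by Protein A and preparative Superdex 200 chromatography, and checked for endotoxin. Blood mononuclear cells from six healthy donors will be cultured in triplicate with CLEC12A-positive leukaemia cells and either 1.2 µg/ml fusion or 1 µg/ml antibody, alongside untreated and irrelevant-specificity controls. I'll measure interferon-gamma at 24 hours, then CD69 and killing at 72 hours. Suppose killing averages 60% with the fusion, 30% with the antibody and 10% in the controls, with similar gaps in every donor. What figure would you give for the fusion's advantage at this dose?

Both proteins bind CLEC12A on the leukaemia cells and recruit natural killer cells through their Fc, while the fusion adds an IL-15 signal. Those effects depend on the number of molecules, so I first wonder whether the extra 20% by mass favours the fusion. At 172 kDa, 1.2 µg/ml is about 7.0 nM, and taking the antibody as roughly 150 kDa, 1 µg/ml is about 6.7 nM. A difference of around 5% could not plausibly double the killing, so the doses are effectively matched.

I'd report an advantage of 30 percentage points in killing at 72 hours, 60% versus 30%, at approximately 7 nM. That is twice the total killing. Above the 10% background, the gains are 50 and 20 points, or 2.5-fold, which you can add if you label it as background-subtracted.

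Average the triplicates within each donor, then give the mean paired difference and its 95% confidence interval with n = 6. With similar gaps in every donor, that interval should sit well clear of zero.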